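When a filter demands something that only most true cases have, the rest disappear together. Today's reading showed this twice.

Mobile DNA elements sometimes carry neighbouring sequence to new sites. Analysts who require a long, uniquely matching segment miss real events that are tiny or shared between insertions. Comparison with candidate parent elements recovers some.

Clones expressing an added clock repressor can hold less of that protein overall, possibly because of feedback. Selecting for more protein throws away functioning lines, whereas measuring their target genes identifies them.

Each time, the rejects deserve another kind of test.

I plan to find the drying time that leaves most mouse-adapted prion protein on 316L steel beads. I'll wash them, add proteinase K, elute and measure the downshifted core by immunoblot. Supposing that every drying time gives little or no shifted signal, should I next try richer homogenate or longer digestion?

Both assume that my filter recognises every success. The shift is my length cutoff or protein increase, and if bound material lacks it, I'll abandon good coatings.

On steel, resistant prion protein can indeed survive as weaker bands at undigested positions, perhaps because adsorption blocks cleavage. So I'll first examine the full-length region, running infected and matched uninfected beads with and without enzyme, plus free homogenates to verify digestion. If uninfected beads lose a clear signal, I'll compare drying times by everything remaining on infected beads, without requiring a shift.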